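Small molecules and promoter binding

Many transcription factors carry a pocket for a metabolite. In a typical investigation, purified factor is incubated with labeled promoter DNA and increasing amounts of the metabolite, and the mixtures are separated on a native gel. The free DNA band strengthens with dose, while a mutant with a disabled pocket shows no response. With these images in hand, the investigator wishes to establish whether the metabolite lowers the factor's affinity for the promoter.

Establish where the additional free DNA came from. It may have left a soluble complex, or it may have been spared from a nonspecific protein-DNA precipitate. A ligand that prevents precipitation can strengthen the free band while scarcely altering affinity. The mutant cannot distinguish these routes, since both require ligand binding.

Load equal probe throughout and image the gel with its wells. Measure free probe (F), discrete complex (C), well signal (W), and smear (S), each divided by the total signal of the DNA-only lane. Normalizing within a lane would conceal lost material. Then calculate:

Missing fraction = 1 − F − C − W − S

A gain in F matched by a loss of C supports release. A gain drawn from well or missing signal, with C steady, suggests solubilization. Four further steps complete the analysis.

1. Titrate the factor against the promoter and unrelated DNA of similar length. Loss of both without discrete bands suggests aggregation.

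2. Prepare protein alone and protein with DNA, each with and without ligand, and repeat with the mutant. Look for haze or pellets. Compare supernatant signal before and after centrifugation, since dilute aggregates can be invisible.

3. Measure affinity in cleared solution, for example by microscale thermophoresis. Run full replicate titrations with no ligand, saturating ligand, and a nonbinding analogue. If clearing removes much material, nominal concentrations are wrong, so use less protein or adjust salt or detergent.

4. Divide Kd with ligand by Kd without it. Accept weakened binding only if the change clearly exceeds replicate uncertainty and the analogue's effect.

Evidence for this artifact is limited and its frequency is unknown, so check each system. Free probe remains reliable when binding is specific, wells are clear, signal is conserved, and lost complex explains the gain. Unchanged affinity still allows regulation in cells through other sites or partners.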